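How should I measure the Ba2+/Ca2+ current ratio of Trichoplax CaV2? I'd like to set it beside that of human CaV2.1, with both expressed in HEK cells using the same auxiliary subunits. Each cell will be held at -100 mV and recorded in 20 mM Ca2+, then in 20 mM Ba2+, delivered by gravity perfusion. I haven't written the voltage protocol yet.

**Best answer:** Unequal expression would be most people's worry, but it cancels because each ratio comes from a single cell. The harder requirement is that finding each maximum takes many stimuli. If one term of a ratio changes as you keep sampling it, the quotient depends on when you happened to look.

Your unsteady term is the Trichoplax Ba2+ current, which falls pulse after pulse, even with 60 s rests at -100 mV, and warps the current-voltage curve. You might guess that the ratio would come out low, but plain steps actually give an unstable value of around four. Once stabilised, it is about 1.5, close to the human channel's. You could therefore claim a large species difference by mistake. The mechanism is unknown.

To stop the decay, begin each sweep with a short baseline at -100 mV, step to -200 mV for 50 ms, and move directly to a 200 ms test pulse. Cover -50 to +80 mV, with 30 s between sweeps. Pick cells with roughly 100 pA in Ca2+ to limit voltage error in Ba2+, and use the identical prepulse for both ions and both channels.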